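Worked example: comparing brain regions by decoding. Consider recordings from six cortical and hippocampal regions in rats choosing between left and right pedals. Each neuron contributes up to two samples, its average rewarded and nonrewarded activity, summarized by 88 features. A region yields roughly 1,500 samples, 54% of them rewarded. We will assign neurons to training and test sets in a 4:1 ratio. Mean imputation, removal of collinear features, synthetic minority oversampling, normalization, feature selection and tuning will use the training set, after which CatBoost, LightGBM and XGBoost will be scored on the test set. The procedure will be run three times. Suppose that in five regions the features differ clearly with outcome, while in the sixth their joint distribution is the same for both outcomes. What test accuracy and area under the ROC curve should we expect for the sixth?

A classifier can beat chance on unseen neurons only if their features carry information about outcome. Splitting by neuron keeps each cell's samples together, and confining oversampling, selection and tuning to the training set prevents leakage. The boosted trees may fit training noise very well, but that fit will not transfer.

For the sixth region, all three models should therefore give an area under the curve near 0.5 and accuracy near 50%. Expected accuracy lies between 46% and 54%, depending on how often a model predicts reward. With about 300 test samples, individual runs will scatter by roughly three percentage points in accuracy and 0.03 in area.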